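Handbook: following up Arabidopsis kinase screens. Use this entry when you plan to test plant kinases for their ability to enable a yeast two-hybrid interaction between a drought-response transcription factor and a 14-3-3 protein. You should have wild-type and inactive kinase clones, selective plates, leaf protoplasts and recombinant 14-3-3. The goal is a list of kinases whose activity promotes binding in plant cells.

Most people would first discard any kinase whose inactive mutant still gives colonies. With human proteins, that rule loses PAK5, which works dead in yeast yet requires activity to increase estrogen receptor α phosphorylation and 14-3-3β pull-down when overexpressed in HEK293 cells. Plant kinases need not follow that example, but the mammalian comparison is reasonable to try in protoplasts.

1. Retain such hits as undetermined if they reproduce. This matters most, because their growth shows only that the yeast reporter manages without normal activity.
2. Express the transcription factor with active, inactive or no added kinase. Match kinase levels so that abundance cannot pass for activity.
3. Immunoprecipitate the factor and take the ratio of phosphoprotein stain to total protein stain, which corrects for unequal recovery.
4. Separately, compare its pull-down from each lysate by immobilized 14-3-3. Do this even if staining is unchanged, since the stain can miss a change at one site.
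5. Promote hits that give more binding when active than when inactive, because they have an activity-dependent effect that the plates missed.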